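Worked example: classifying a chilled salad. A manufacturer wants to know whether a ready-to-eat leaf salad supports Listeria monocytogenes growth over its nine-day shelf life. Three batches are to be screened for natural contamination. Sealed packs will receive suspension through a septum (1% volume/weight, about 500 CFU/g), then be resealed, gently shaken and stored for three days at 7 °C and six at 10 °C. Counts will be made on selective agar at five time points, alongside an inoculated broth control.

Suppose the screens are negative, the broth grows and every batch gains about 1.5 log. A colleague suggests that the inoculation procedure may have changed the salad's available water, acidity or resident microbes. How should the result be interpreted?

Let's imagine we have wrongly classified this salad as supporting growth, and work backwards. The screens argue against natural contamination and the broth shows that the inoculum can grow, but neither tells us what inoculation did to the leaves.

Could we have created a better habitat? We added 1 mL per 100 g to a food whose water activity is already around 0.98 or higher. Surface wetness can help Listeria, but packed leaves already offer condensation and sap at cut edges. So little ordinary diluent should barely shift their pH, and it removes no competitors. Our 500 CFU/g joins a resident population of roughly 10^5 to 10^7 per gram, while the septum and gentle shaking preserve the atmosphere and tissue. To change the classification, these small disturbances would have to supply a full log of growth, since the usual threshold is 0.5 log. That is unlikely.

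Could stressed cells instead have failed to grow on selective agar at first, then recovered and mimicked multiplication? We would need about a tenfold initial undercount, which would show up as day-zero counts near 50 CFU/g against the 500 added. Mild inoculation onto fresh leaves gives us little reason to expect that. Meanwhile, 1.5 log is about five doublings in nine days, entirely plausible at 7 to 10 °C.

We should accept the result and classify the salad as supporting L. monocytogenes growth, with an increase of about thirtyfold over the tested shelf life and temperature profile.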